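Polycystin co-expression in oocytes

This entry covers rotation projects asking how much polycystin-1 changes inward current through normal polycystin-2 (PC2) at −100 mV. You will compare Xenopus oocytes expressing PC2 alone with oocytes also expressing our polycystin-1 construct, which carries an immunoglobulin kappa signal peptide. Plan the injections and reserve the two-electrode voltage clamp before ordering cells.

1. Inject 90 ng of wild-type PC2 mRNA, with or without polycystin-1 mRNA. Do not substitute gain-of-function F604P. Polycystin-1 roughly doubles wild-type current but reduces the mutant's inward current, probably because of the mutation, although its dose is also lower.
2. Add spares, water-injected cells and cells given wild-type plus D643K mRNA at 1:1. This dominant-negative mutant identifies PC2 current by suppressing it while sparing background.
3. **Shake continuously for seven days.** Timing matters most, because working wild-type channels look silent on days 3–5. Start with ND96 plus antibiotic at 16–18 °C.
4. Record in buffered 100 mM NaCl without added calcium, holding at −50 mV. Give 400 ms pulses from −100 to +100 mV in 20 mV increments. Measure at the end of each, since PC2 current persists during depolarization while background decays.
5. Confirm that the current exceeds same-age water controls and falls with D643K, because resistant current may be leak or endogenous channels. Once both checks pass, calculate the polycystin-1 effect from these day-7 recordings.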